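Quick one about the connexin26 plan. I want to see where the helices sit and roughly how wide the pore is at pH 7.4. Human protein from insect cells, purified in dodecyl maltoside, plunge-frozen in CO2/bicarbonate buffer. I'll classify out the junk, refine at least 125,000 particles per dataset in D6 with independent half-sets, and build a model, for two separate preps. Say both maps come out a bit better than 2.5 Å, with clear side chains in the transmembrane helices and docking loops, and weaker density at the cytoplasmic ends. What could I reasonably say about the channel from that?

You could confidently describe the helix arrangement and give an approximate pore width for the channel in CO2/bicarbonate at pH 7.4. At better than 2.5 Å with clear side chains, you can place all four transmembrane helices in each subunit, identify the pore-lining residues, and show how the extracellular loops dock the two hexamers. Agreement between the two preps would make that reproducible.

The one thing I considered was whether D6 could average away differences between subunits. It could blur mobile parts, but the channel is built from twelve identical subunits in that arrangement, and substantial departures from it would smear the helices and side chains. Sharp density there tells you the symmetry fits the parts you want to measure, so relaxing it is unlikely to change your answer.

Report the diameter as a profile along the well-resolved pore. The weaker cytoplasmic density is typical of these flexible regions, so describe the entrance more loosely, including any narrowing by the N-termini. For helix positions and rough pore size, I'd go ahead as planned.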